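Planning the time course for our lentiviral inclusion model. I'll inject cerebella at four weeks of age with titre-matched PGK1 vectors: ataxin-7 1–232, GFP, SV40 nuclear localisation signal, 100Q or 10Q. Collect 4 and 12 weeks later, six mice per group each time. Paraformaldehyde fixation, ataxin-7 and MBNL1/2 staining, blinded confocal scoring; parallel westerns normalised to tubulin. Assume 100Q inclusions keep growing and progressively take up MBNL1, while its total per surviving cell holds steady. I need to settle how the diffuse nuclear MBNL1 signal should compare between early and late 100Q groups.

The construct is a short, GFP-tagged fragment, driven by PGK1 and forced into the nucleus. It will probably aggregate faster than full-length ataxin-7 at natural levels, and it might recruit MBNL1 more strongly or alter its abundance. Does that affect this comparison? It limits how far I could extend the result to the human disease, but my question is about early versus late cells carrying the same construct. Progressive uptake and a steady total per cell are already the working assumptions, and the 10Q arm shares the promoter, tag and localisation signal. It does not change the prediction.

The rest is mass balance. If total MBNL1 per surviving cell stays constant while more sits in inclusions, less remains outside them. With no large compensating shift from the cytoplasm, diffuse nuclear MBNL1 should be lower at 12 weeks after injection than at 4 weeks. For illustration only, if inclusions held 10% of nuclear MBNL1 early and 40% late, the diffuse pool would fall by roughly a third. The actual size will depend on how much they take up.

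For scoring, measure mean nucleoplasmic intensity in GFP-positive cells of the same type, with inclusions masked out and identical, nonsaturating confocal settings. Whole-nucleus integrated signal would add the two pools back together. Average the cells within each mouse, giving six values per group, and express each 100Q group relative to its age-matched 10Q control.

The westerns need not show a fall, because redistribution leaves the total unchanged, provided the inclusion-bound protein is solubilised. Untransduced cells will also contribute much of the tissue signal.

The expected picture in late 100Q cells is larger MBNL1-positive inclusions against dimmer nucleoplasm, with a higher inclusion-to-diffuse ratio than at the early time point. In 10Q cells, MBNL1 should keep its normal distribution at both times.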